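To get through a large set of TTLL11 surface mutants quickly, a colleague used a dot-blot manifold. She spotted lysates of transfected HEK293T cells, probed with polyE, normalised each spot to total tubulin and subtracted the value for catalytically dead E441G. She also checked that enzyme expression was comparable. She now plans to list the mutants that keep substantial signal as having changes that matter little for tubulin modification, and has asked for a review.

Each spot contains every glutamylated protein in the lysate, and polyE does not single out tubulin. In HEK293T cells, TTLL11 also modifies an unidentified protein that stays glutamylated when microtubule binding is disrupted. A mutant could therefore give a respectable spot while barely modifying tubulin. Subtracting E441G leaves this contribution intact, because dead enzyme never generates it.

Before dismissing any residue, she should run the lysates on a gel that separates α- from β-tubulin, adding empty vector and binding-defective I594W. She must locate both subunits with their own antibodies. The extra substrate runs between them, so the first polyE band beneath α can easily be mistaken for β.

She should box the three bands individually, calculate R as β polyE over total tubulin, and report (R_mutant − R_empty)/(R_wild-type − R_empty). The intervening band belongs in its own column.

That band is known only from qualitative overexpression blots, so its share of her spots is uncertain. Her I594W lane provides a check, since it should keep that band while losing tubulin signal.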